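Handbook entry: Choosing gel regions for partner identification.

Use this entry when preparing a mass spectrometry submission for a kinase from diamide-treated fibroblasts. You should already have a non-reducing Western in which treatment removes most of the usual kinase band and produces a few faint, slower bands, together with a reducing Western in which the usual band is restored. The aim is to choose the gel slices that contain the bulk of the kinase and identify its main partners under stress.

1. Locate the kinase before submitting slices. Most may remain monomeric, invisible to the antibody until reduced.
2. Separate thiol-blocked lysate without reductant, so position records original size.
3. Reduce the excised lane to restore detection, starting with 500 mM DTT at 65 °C for 15 minutes.
4. Lay it across a second gel, run, and blot, so released kinase falls below the diagonal.
5. Divide off-diagonal signal at monomer height by all signal at that height. This approximates the complexed share. If it is small, upper slices represent only a minority of the kinase.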